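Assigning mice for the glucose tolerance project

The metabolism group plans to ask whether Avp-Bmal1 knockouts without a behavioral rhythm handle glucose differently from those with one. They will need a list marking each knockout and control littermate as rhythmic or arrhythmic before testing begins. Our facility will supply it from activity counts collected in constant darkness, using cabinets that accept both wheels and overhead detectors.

1. **Assign labels after about four dark weeks.** In one such line, most knockouts lose detectable wheel rhythms around days 10 to 20. Earlier labels could put mice in the wrong glucose group.
2. **Match assay, lighting history, time in darkness and scoring window.** Otherwise, protocol differences can decide group membership.
3. **Use a final-week periodogram and inspect the actogram.** This captures late loss. It is a practical window without proven superiority, and may overlook faint rhythms.
4. **Verify rhythmic controls and adequate running.** A mouse that barely runs cannot be classified by wheel.
5. **Check our colony before promising arrhythmic animals, because outcomes differ among labs.** Randomize both genotypes to wheel or wheel-free cages, all with detectors, for five dark weeks. Compare the first and last 7 and 14 days. Most knockouts appear to retain weak home-cage rhythms, though cohorts and scoring could explain this instead of the assay.
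6. **Make each label specific.** Wheel data cannot establish that the brain's clock stopped. Send labels such as "no detectable wheel rhythm, days 22 to 28."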